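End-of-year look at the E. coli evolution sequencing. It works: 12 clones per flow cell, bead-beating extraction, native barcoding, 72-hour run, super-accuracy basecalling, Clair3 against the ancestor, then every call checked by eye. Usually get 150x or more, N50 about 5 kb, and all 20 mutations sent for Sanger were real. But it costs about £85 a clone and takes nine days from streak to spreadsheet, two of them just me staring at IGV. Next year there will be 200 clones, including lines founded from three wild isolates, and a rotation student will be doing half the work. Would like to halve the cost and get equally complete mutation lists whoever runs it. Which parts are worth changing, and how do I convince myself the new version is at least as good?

The changes worth making are more clones per flow cell, scripted review and structural variant calling. My Sanger results show that the calls are real, but say nothing about what I miss. Clair3 will overlook IS insertions, large deletions and amplifications, all common in evolved E. coli.

1. I'll test lower depth first by subsampling existing reads to 30, 40, 50 and 75x. At current yields, 24 clones gives about 75x and 32 gives about 55x. Extraction and barcoding costs remain per clone, so halving the total probably needs nearer 32 and the 96-barcode kit.
2. I'll keep super-accuracy basecalling and the 72-hour run, since I now need the yield. Bead beating can stay unless insertions are poorly spanned, in which case I'll shorten it or use enzymatic lysis.
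3. Each wild founder needs its own closed, annotated reference, including plasmids, from gently extracted DNA with Illumina polishing. Running each ancestor's reads through the pipeline will expose false calls from unfamiliar methylation.
4. I'll put Clair3, Sniffles2 and a read depth scan into one workflow with fixed versions and models. As starting rules, small variants pass with at least 20x depth, 80% support, both strands represented and absence from the ancestor. Only borderline and structural calls go to IGV, and clones below my validated depth get topped up.
5. To measure completeness, I'll compare about 12 clones, covering all founders, with Illumina data analysed in breseq. Calling ancestor reads against a reference with planted substitutions, indels and IS changes adds hundreds of known answers for free.
6. I'll fix the pass mark beforehand and test on clones not used for tuning: every previously confirmed mutation recovered, no extra false calls, and sensitivity at least matching the old method. The student then repeats those clones blind from the streak, and our lists should agree.

Before committing, I'll get a quote for outsourced Illumina sequencing of all 200. If it comes in under £40 a clone, it may be simpler to keep nanopore for founders and rearrangements.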